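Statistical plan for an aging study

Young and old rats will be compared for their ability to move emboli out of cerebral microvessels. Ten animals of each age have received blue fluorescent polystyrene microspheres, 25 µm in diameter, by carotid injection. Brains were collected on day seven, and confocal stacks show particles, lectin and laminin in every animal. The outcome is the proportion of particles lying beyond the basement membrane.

The day-seven comparison will proceed as designed. So late an endpoint would be unsuitable for small fibrin clots, which may be gone from rat brain by 24 hours, but polystyrene remains countable throughout the week. An observer blinded to age will assign each microsphere to the lumen, the space outside the lumen but within laminin, or the tissue beyond laminin. We will divide the last count by the total for each rat and compare ages with the animal as the unit. Conclusions will be limited to non-degradable emboli.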